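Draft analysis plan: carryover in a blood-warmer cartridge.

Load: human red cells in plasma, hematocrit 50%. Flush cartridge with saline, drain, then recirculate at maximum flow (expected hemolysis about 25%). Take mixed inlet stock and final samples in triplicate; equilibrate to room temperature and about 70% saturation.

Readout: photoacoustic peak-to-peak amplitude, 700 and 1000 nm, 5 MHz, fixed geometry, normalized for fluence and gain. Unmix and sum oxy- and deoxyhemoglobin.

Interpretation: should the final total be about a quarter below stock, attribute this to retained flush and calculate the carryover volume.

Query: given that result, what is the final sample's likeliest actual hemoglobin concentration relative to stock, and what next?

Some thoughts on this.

Retained saline would lower the signal, but a 25% dilution requires a volume equal to one third of the blood loaded, which is substantial for a drained cartridge unless the load is very small. Temperature, saturation, gain and incident fluence are matched, and mixed triplicates make settling or sampling error unlikely. Brief mechanical damage should not generate enough methemoglobin to explain such a fall.

The samples still differ in one major respect: about a quarter of the cells in the final sample have burst. Their hemoglobin remains in the plasma, so lysis alone leaves the whole-sample concentration unchanged. The analysis assumes that this free hemoglobin gives the same amplitude as hemoglobin packed inside cells.

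That assumption is unsafe. Photoacoustic pressure depends on the thermoelastic properties of the heated material and the spatial arrangement of absorbers, as well as on absorption. Intact cells are concentrated sources, whereas released hemoglobin forms a dilute, uniform background that radiates mainly from its boundaries and may contribute less within a 5 MHz detector's band. Lysis also changes optical scattering, and thus the internal light distribution, which normalizing to incident fluence does not correct. A loss shared by both wavelengths would pass through unmixing as less total hemoglobin. The size of this effect depends on geometry, but a deficit resembling the hemolyzed fraction makes it a strong suspect.

The final sample's actual hemoglobin is therefore most likely close to 100% of stock, less a small true dilution. That is a moderately confident expectation, and no carryover volume should be calculated from the amplitudes. Next, measure total hemoglobin in uncentrifuged stock and final aliquots with a fully lysing assay, such as the cyanmethemoglobin method. Carryover then equals the loaded volume multiplied by the quantity (stock concentration divided by final concentration, minus one).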